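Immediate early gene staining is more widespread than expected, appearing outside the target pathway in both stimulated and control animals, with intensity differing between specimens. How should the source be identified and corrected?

Background from tissue processing is the best first bet, followed by real activation from handling or housing. Separate them at high magnification: c-Fos and Egr-1 should be nuclear and follow anatomical boundaries, whereas background covers fiber tracts, vessels or edges. Then restain strong and weak specimens together, including no-primary controls.

If the differences disappear, standardize incubations and time development for each well. Staining without primary implicates detection or the tissue itself. For DAB, quench in 0.3 percent hydrogen peroxide for 30 minutes, block with 5 percent normal serum and use a cross-adsorbed secondary. For fluorescence, check an unstained section for autofluorescence. Haze that needs the primary calls for a further twofold to fivefold dilution, while retained blood or soft tissue calls for better perfusion and uniform postfixation.

If crisp nuclei persist in the same animals, the expression is probably real. Habituate to handling for several days, leave animals undisturbed before testing, and collect at a consistent time of day, about 90 minutes after stimulus onset for protein. An undisturbed home-cage group will show what the procedure contributes. If you are mapping a sensory pathway in birds, film both groups and compare those that stayed awake and still, since movement itself induces these genes in parts of the forebrain and cerebellum.

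Should the source remain unclear, check with a second antibody or in situ hybridization. Balance groups across staining batches so that leftover variation cannot mimic a treatment effect.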